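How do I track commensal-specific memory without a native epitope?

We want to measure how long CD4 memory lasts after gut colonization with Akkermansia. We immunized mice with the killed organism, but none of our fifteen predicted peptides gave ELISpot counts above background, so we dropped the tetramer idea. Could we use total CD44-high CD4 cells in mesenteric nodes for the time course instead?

Total CD44-high counts cannot identify specificity, and you may already own a suitable peptide. Whole-organism priming can leave cells undetectable by ELISpot even when their tetramer would work after colonization.

Rescreen by injecting the peptides with adjuvant to multiply those cells. Test them against killed Akkermansia for natural presentation, with peptide-only wells alongside. Advance candidates whose background-subtracted responses to both exceed adjuvant-only controls, resolving any pools in fresh mice.

This strategy has not been widely tested. Before starting your time course, confirm that tetramer enrichment finds more CD44-high CD4 binders after colonization than after sham treatment.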